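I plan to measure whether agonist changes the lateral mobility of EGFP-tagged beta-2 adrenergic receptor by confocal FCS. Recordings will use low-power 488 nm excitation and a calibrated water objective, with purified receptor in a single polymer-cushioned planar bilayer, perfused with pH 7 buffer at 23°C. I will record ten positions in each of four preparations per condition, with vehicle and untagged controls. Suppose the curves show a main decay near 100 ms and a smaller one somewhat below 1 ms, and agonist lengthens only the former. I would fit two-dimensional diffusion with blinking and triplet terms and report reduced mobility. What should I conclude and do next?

With a beam waist near 0.2 µm, my 100 ms decay implies about 0.1 µm²/s, which is slow but believable for a receptor in a cushioned bilayer. The submillisecond component fits EGFP protonation blinking at pH 7. Free EGFP is an unlikely source under perfusion, and the untagged controls cover fluorescent contaminants. A single supported bilayer also leaves little room for the undulations that could mimic slow diffusion.

What bothers me is how long each fluorophore stays illuminated. Reading a decay as a transit time works for molecules in solution because they leave long before they bleach. Mine linger roughly a thousand times longer, and even around a microwatt, EGFP might survive only a few hundred milliseconds at the focus. Bleaching would then look like departure, and the curve could still fit well, since blinking and triplet terms describe only fast, reversible darkening. That would most likely shrink a real slowing, but it could also create one if the agonist solution prolongs EGFP survival. An unchanged fast component doesn't exclude this, and I can't judge its size from one power setting.

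Defocus would also lengthen the decay by widening the spot on the membrane. However, focusing errors across forty positions and four preparations should add scatter without favouring agonist over a similarly perfused vehicle.

For now I can conclude only that agonist lengthens the apparent residence time. Next I will record both conditions at the present power, half and a quarter, using fresh positions, and extrapolate the slow decay rate to zero power for each preparation. If the rates are flat with power, my original fits stand. If they vary but the intercepts still differ, I will report reduced mobility from those intercepts. If the intercepts converge, I have no evidence that agonist changes diffusion.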